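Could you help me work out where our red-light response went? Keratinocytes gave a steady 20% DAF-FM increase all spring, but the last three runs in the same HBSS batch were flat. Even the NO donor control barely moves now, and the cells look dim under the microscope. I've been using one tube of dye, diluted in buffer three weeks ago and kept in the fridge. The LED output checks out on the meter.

Your dye has most likely gone off. DAF-FM diacetate hydrolyzes in aqueous buffer, and the product enters cells poorly, so three weeks in the fridge would explain both the dim cells and the weak donor response. The red-light effect may well still be there.

I'd work through it in this order:

1. Replace the dye. Dissolve a new vial at 5 mM in anhydrous DMSO and freeze single-use aliquots at -20 °C, dark and dry. Dilute just before use, typically to 5 µM in serum-free, phenol red-free buffer. Load for 30 minutes at 37 °C, wash, and allow another 15 to 30 minutes for de-esterification.

2. Run one diagnostic plate. Compare old and new dye, each with vehicle or freshly made donor, and include unloaded cells for background. Your usual donor dose is best, or try 100 µM DEA NONOate for 20 to 30 minutes. If only the new dye responds, you have your answer.

3. If the cells are brighter but still don't respond, suspect the donor. NONOates deteriorate with moisture and decompose at neutral pH, so use new material dissolved in cold 10 mM NaOH and dilute it at the last moment.

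4. If the cells stay dim with new dye, check the buffer and the cells. Try another bottle of HBSS at about pH 7.4, since bicarbonate-rich HBSS drifts alkaline in air. Calcein AM is a quick test of viability and esterase activity, and if that is weak too, thaw an earlier passage. If cells look bright by eye but read low, check the instrument settings, which should be near 495 nm excitation and 515 nm emission.

Once the donor response is back, repeat the red-light experiment at your spring settings with matched dark controls. Treat the three flat runs as assay failures, since their positive control failed, and keep a donor well on every plate so you catch any decline early.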